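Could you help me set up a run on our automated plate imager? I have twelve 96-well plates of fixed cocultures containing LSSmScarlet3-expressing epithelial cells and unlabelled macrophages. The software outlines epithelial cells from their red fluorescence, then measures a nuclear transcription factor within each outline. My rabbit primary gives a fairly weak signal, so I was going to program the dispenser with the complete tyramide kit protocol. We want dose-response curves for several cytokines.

Take the kit's peroxidase block out of the dispenser program. LSSmScarlet3 can go completely dark within 15 minutes in 0.3% hydrogen peroxide at room temperature, despite its reputation for toughness. Your software would have nothing to outline, or would build the curves from only the brightest cells. Work through the following on spare wells.

1. Record baseline red images and save the positions and acquisition settings. Reserve some wells for buffer alone.

2. Find out whether you can manage without amplification. Give three 5-minute PBS washes, block for one hour with 5% normal serum and 0.3% Triton X-100, then use your primary and a far-red fluorescent anti-rabbit secondary. If stimulated and resting cells separate clearly, choose this route and go to step 5.

3. If that signal is too weak, try tyramide with the block omitted. Include wells that receive tyramide but no HRP conjugate. These tell you whether endogenous activity puts any troublesome signal inside the epithelial outlines.

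4. Keep development short. The reaction buffer usually carries about 0.0015–0.003% peroxide, and it is not established that the reporter survives this, so your pilot must include that incubation.

5. Return to the saved positions after the entire procedure. For each cell, calculate retention as final red intensity divided by initial red intensity, subtracting background from both. Compare with the buffer wells, and make sure the software still finds the same cells, particularly the dimmest.

6. If background forces you to block, stop segmenting on native fluorescence recorded afterwards. Your imager makes it convenient to scan every plate beforehand and register those outlines to the stained images. Alternatively, use an antibody validated against LSSmScarlet3 and raised in a species other than rabbit.

Commit the twelve plates only when the pilot shows that your chosen route accounts for the cells present at baseline.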